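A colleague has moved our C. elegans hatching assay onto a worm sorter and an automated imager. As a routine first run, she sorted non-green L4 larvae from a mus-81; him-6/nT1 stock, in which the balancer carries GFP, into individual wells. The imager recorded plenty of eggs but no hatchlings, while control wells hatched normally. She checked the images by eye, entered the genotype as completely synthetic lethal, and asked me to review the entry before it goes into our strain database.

Repeat the run from mus-81/hT2; him-6, sorting non-green daughters of green mothers, before calling this genotype completely lethal. The sorter excludes animals carrying nT1, but parental balancers can affect viability in offspring that never inherited them, and every well shares that parentage. This double mutant, like slx-1; him-6, gives nothing through nT1, whereas you can expect roughly 15–20% hatching through hT2. The reason is unknown and direct comparisons are scarce, so check by growing a genotyped line without any balancer. Meanwhile, amend the entry to say that no eggs hatched from this nT1-derived material and that nT1 may contribute.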